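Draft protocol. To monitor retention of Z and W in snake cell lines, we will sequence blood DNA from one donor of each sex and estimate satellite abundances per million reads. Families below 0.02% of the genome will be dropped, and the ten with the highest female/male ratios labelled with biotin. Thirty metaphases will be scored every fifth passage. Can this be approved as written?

Comments. Selection rests on a signal to which the targets are only two contributors among many. When the other contributors are steady they mute the contrast, and when they vary they create contrasts of their own. Neither case reveals position.

Autosomal repeats can do both here. A cluster peculiar to the female donor could be scored as a retained W after the real W has gone. Masked W blocks, and families placed differently on Z and W, would never be tried, while the abundance cutoff could remove W-exclusive ones.

Because the ratio both misses good probes and admits bad ones, revise as follows.

1. Restore rare families with ratios of at least 2 or no male reads.
2. Choose up to five biased families, including ratios below 0.75, starting with the most abundant in each direction.
3. Complete the ten regardless of ratio, including highly abundant tandem families and moderate ones (0.1–0.25%).
4. Before screening cultures, hybridize several snakes of each sex, including both donors, and keep probes whose sites consistently distinguish Z from W.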